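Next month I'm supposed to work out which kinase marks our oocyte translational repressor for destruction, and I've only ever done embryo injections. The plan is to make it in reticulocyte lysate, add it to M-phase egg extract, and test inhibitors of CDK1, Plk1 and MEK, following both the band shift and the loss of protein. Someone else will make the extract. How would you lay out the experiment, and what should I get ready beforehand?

I'd use CSF-arrested extract and establish the shift and degradation in a pilot before trying inhibitors. Add one volume of 35S-labelled translation to ten of extract containing 100 µg/ml cycloheximide, at 20 to 22°C. Take 2 µl into 20 µl of sample buffer at 0, 15, 30, 60 and 120 minutes, and quantify all bands together.

Reticulocyte kinases can phosphorylate your protein beforehand, possibly masking a kinase requirement or hastening a hyperphosphorylated form that resists degradation. This depends on the protein, so also pilot a portion treated with bead-bound alkaline phosphatase (30 minutes at 37°C), removing the beads on a desalting spin column. If it behaves like untreated material, skip the treatment.

Then preincubate 20 µl extract aliquots for 20 minutes with DMSO, RO-3306 (CDK1, about 100 µM), BI 2536 (Plk1, 1 to 10 µM) or U0126 (MEK, 50 to 100 µM), keeping DMSO at 1% or less. Extract needs higher doses than cells, so titrate. Include interphase extract, MG132 (100 to 200 µM) and a phosphatase-treated sample, and repeat with three extracts.

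The main trap is that inhibiting CDK1 collapses M phase, taking the other kinases down too. Monitor H1 kinase activity, phospho-ERK and the Cdc25 shift in every condition. CDK1 also often primes Plk1 docking, so losing degradation while keeping the shift with BI 2536 would suggest two steps. Confirm hits by depletion and add-back or phosphosite mutants.

Beforehand, test the translation, aliquot inhibitors, and arrange antibodies, isotope authorisation and Phos-tag reagent for small shifts. Ask for fresh extract with its arrest checked using sperm nuclei. Keep it on ice, use cut tips, never vortex, and avoid stray calcium, which releases the arrest.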